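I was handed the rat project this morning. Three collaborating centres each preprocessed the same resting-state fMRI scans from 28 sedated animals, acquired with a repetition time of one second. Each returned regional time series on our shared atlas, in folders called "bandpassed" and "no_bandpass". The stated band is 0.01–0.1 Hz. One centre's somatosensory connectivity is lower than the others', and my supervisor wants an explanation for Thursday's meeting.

The usual move would be to line up the three methods descriptions and rank their differences, but that assumes every described step actually ran. Folder names can be wrong. In the human ABIDE release, NIAK's "filtered" series duplicate its unfiltered series, although the other three pipelines did band-pass theirs. Something similar here could have me blaming motion correction for a missing filter.

So my first job is subtraction. For every rat and centre, I will take the largest absolute difference between the two folders' series. If it is zero, the setting changed nothing.

That alone won't tell me whether both copies were filtered or neither was, so I also need spectra. Sampling once a second lets me see up to 0.5 Hz, and filtered data should have little power left above 0.1 Hz. I won't judge by the slowest frequencies, since detrending removes those too.

Next I will put everyone on equal terms by running one filter over all three sets of confirmed unfiltered series. Using z = arctanh(r), I will calculate each rat's between-centre gap for each network, first as delivered and then after matching. The delivered gap minus the matched gap is my estimate of what inconsistent filtering contributed.

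I also want mean within-network minus mean between-network correlation on our shared atlas. A value near zero would send me to check region order and alignment.

How much should I expect? In human data, a few hundredths in z is plausible, but the basis is thin and may not carry over to sedated rats. I should not count on it explaining a large deficit.

On Thursday I will lead with any confirmed mismatch and how much of the gap survives. Motion regression, scrubbing, slice timing, smoothing and registration then need testing one at a time. If the spectra already agree, I can start there.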